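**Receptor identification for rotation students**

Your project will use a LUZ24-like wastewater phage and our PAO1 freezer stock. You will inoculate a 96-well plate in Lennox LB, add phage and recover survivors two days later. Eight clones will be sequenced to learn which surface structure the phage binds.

The pairing of a LUZ24-like phage with LB deserves attention, because some such phages kill PAO1 too feebly there to select mutants.

1. **Prepare acetate minimal medium too.** In it, those phages clear PAO1 and select mutants lacking the Psl receptor. Whether Psl abundance, growth rate or O-antigen shielding explains this remains open.
2. **Record OD600 in both media, including phage-free wells.** Results are inconsistent across labs, and controls distinguish killing from poor growth.
3. **Select where the phage clears the culture,** since enrichment requires killing. If LB fails and minimal medium succeeds, use minimal medium.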